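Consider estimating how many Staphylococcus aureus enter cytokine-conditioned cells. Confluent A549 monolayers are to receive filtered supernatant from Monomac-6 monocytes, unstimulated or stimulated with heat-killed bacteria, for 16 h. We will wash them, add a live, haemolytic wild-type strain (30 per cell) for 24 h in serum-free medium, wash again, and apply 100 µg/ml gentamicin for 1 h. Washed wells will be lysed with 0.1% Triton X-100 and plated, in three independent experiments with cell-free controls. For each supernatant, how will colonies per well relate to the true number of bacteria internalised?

Let's follow one A549 cell. It meets about thirty bacteria and may take some up within an hour or two. The rest remain in the medium without antibiotic. Even doubling only hourly, they increase hundreds of times within eight hours or so, consuming glucose, acidifying the medium and switching on production of alpha-haemolysin and other cytolysins. Our cell is sensitive to these, has no serum to buffer them, and faces another sixteen hours. By then it is very probably leaky, dead or detached.

If it has detached, we wash its bacteria away. If it remains attached but leaky, gentamicin enters and kills them. Losing even half the cells would mimic a twofold fall in invasion, and here we should expect to lose most. Conditioning could alter how quickly they die, so the loss needn't cancel between supernatants. Cell-free controls can't reveal any of this.

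Meanwhile, bacteria in any surviving cell have had a day to multiply, die or escape, so even that cell's count no longer measures entry.

For both supernatants, colonies will most likely fall far below the number that entered, possibly to near background, and any difference will largely reflect monolayer survival. We should shorten infection to about one or two hours, then wash, apply gentamicin and lyse promptly. In parallel wells, we should count attached cells and check membrane integrity after conditioning and at harvest, then express colonies per viable cell.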